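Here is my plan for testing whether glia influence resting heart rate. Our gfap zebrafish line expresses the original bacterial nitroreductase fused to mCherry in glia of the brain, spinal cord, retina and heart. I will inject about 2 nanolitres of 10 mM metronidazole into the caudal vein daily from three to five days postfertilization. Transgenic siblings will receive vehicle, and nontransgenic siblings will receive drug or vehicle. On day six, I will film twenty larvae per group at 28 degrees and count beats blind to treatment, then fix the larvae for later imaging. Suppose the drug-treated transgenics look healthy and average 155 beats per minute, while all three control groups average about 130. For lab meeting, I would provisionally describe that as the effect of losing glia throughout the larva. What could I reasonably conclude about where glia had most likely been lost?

Your controls make a good case that the faster heartbeat needs both the drug and the transgene. Injection, metronidazole alone and nitroreductase alone all leave the rate near 130, while fixed temperature and blind counting remove two easy sources of error. But those comparisons say nothing about which cells died. That depends on where enough drug reached the enzyme.

Two nanolitres of a 10 mM solution contain 20 picomoles. Spread through a larva of roughly a few hundred nanolitres, that gives something under 0.1 mM. The original nitroreductase is inefficient with metronidazole and usually needs a bath of around 5 to 10 mM maintained for many hours. Tissue levels in a bath may be lower than that, but your dose is still about a hundredth of the usual concentration, and it can escape into the surrounding water between injections. Metronidazole crosses into nervous tissue readily, so access is a small concern compared with quantity. Widespread killing in the brain, spinal cord and retina is unlikely, and the healthy appearance of your larvae fits their being largely spared.

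Could any site receive more? Blood from the caudal vein returns to the heart before reaching the rest of the body, so cardiac glia meet each dose at its least diluted. A local effect there could plausibly change heart rate. Even that exposure is brief, however, and it might stress the cells without killing them. Describing the result as global loss would thus credit the phenotype to an ablation that probably never happened.

For lab meeting, I would report a rise in heart rate that depends on drug and transgene, with glial loss unconfirmed and most likely in the heart if it occurred anywhere. I am fairly confident that most central glia remain, and much less sure about cardiac loss. Since you are already fixing the larvae, count mCherry-positive cells in all four tissues against the vehicle-treated transgenics before you attach a location to the effect.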